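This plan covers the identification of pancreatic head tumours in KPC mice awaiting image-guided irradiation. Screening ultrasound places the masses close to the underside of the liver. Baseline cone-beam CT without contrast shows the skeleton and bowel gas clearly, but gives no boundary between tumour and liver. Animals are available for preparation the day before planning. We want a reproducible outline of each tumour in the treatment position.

Each mouse will receive intravenous Fenestra LC at the supplier's dose, about 24 hours before scanning at 60 kV and 0.8 mA with 1440 projections. Extra projections alone would not separate these tissues.

Readers will be told to expect enhancement in both liver and tumour. A liver agent might seem certain to leave a fibrotic tumour dark, but KPC tumours take this one up gradually, and parts can match liver by the next day. A rule that labels all bright tissue as liver would cut those parts out of the target.

The boundary will therefore be drawn from anatomy. Readers will follow the liver lobes in three planes and outline the adjoining heterogeneous mass, retaining areas as faint as kidney. Liver and spleen enhancement will confirm successful injection. Ultrasound will be used to check each location and review ambiguous borders.

No detection rate is established for this approach, so an initial check in a few mice with known tumours will precede routine use. Outlines will be reported as possibly including adjacent diseased pancreas.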